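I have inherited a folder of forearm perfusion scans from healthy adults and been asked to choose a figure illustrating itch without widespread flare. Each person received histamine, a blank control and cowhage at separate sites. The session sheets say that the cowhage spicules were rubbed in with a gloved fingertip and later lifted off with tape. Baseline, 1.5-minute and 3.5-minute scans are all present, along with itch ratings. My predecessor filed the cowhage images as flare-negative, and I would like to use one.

Is there any reason to distrust that filing? There would be if the cowhage had gone in through a needle. Injected extract raises perfusion over many square centimetres, which is thought to happen because it gets down to mechano-insensitive C-fibre endings. But these sheets describe spicules rubbed onto the surface, and that is the route by which cowhage really does leave the surrounding skin almost unchanged. My predecessor's reading is sound, and nothing needs repeating with another agent.

So I only have the ordinary selection work to do. I will convert each scan to an area by multiplying pixel size by the number of pixels that rose beyond baseline noise, retaining the bigger of the two time points. Something near 1 cm² fits a local response, and the blank and histamine sites will show me where to draw the line. After setting aside anyone with spreading perfusion or a peak itch under 1 out of 10, I will pick a typical image and state the delivery route in its caption.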